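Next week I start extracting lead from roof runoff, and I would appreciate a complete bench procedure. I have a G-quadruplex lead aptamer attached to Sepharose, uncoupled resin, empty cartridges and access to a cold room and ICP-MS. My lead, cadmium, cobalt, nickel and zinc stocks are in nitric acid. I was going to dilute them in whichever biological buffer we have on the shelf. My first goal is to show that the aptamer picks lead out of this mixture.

The loading and wash medium matters most. In dilute HEPES or MES, DNA sorbents retain divalent metals regardless of sequence, so high lead recovery proves little. Magnesium chloride suppresses this background, probably by occupying nonspecific sites.

1. Pack 30 mg of aptamer sorbent and a matching control bearing poly-T. A scrambled aptamer is unsuitable because it retains neighbouring guanines.
2. Dissolve magnesium chloride hexahydrate at 1.02 g/L to give 5 mM, and adjust to pH 6.0. Add no buffer, since extra components can restore binding to the control.
3. In the cold room at 4 °C, flush each cartridge with 5 mL of chilled medium to displace storage solution and any EDTA.
4. Apply 1 mL of cold medium containing 30 ng of each metal, having first corrected its pH for the nitric acid. Save the flow-through.
5. Wash with 5 mL of cold medium and save that too. A short wash blurs the difference between the sorbents.
6. At room temperature, add 250 µL of 1 mM EDTA, pH 6.0, halt the flow for seven minutes and collect. Do this three times in all. Lead releases slowly, so skipping the pauses leaves some behind.
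7. Determine all five metals in every fraction, and calculate percentage recovery as 100 × concentration × fraction volume / mass loaded.

The aptamer eluate should contain about 80% of the lead and under 15% of each competitor. The control eluate should contain around 10% of the lead. If it has much more, wash longer or re-examine the medium. Then find the capacity by loading more lead until recovery declines, typically beyond a few hundred nanograms.

Copper from roofing will bind either sorbent and elute with lead. Runoff also brings its own salts, so recheck both cartridges with spiked samples. Losses during warm loading and washing are unmeasured, so compare fractions at both temperatures before giving up the cold room.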